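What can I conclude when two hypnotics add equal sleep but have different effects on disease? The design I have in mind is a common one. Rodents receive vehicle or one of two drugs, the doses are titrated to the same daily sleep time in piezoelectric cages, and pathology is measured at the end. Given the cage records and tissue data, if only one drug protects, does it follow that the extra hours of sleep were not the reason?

It does not follow yet, because equal piezo readings can hide unequal sleep. The sensor infers sleep from a still body and regular breathing, and a sedated animal can have both while awake. How often this happens depends on the drug, with sedating antihistamines such as doxepin a particular concern. Your ineffective drug may simply have added less real sleep.

With S as the true sleep fraction, measured sleep is sensitivity × S + (1 − specificity) × (1 − S). For an animal awake twelve hours a day, losing five percentage points of specificity adds 36 minutes of false sleep, which can rival a hypnotic's whole effect. Vehicle animals do not share this extra error, so subtracting their values leaves it intact. Larger groups leave it intact too.

Test the match this way.

1. Record EEG/EMG in a subset under vehicle and each drug, ideally with simultaneous piezo, at the experiment's doses and dosing time. If animals receive several treatments, balance the order and allow washout.
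2. Score wake, NREM and REM for each hour, and summarize the light and dark phases separately. Extra piezo sleep in the active phase hints at sedation, but similar daily curves do not clear a drug.
3. For each treatment and phase, calculate bias = piezo sleep − EEG sleep. Then true gain = piezo gain − (drug bias − vehicle bias).
4. Estimate the difference between drugs in EEG total and NREM sleep. Accept the match only if the confidence intervals exclude differences that are substantial relative to the gain. Otherwise, titrate again using EEG.

Once the match holds, you can argue that duration alone is insufficient, though depth may differ. Until then, more sleep, different sleep architecture and sleep-independent actions all remain possible. Evidence on the size of this error is thin, so measure it for your drugs instead of borrowing a correction factor.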